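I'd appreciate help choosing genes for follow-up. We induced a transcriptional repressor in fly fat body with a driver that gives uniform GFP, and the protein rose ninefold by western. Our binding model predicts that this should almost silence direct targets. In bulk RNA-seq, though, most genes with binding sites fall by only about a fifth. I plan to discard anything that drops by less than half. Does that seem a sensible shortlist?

That cutoff could discard your real targets. Despite uniform GFP, the repressor may accumulate in a minority of cells, and complete silencing in a fifth of cells lowers bulk RNA by only about a fifth.

To find out whether that applies here, stain the repressor in matched induced and uninduced tissue. Count every nucleus and measure the fraction f above a control-derived threshold. If all cells shift together, keep ninefold as your input. Otherwise, assuming similar cells, model responders at 1 + 8/f and unchanged cells at 1. Weight the outputs by f and 1 − f, then choose your cutoff.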